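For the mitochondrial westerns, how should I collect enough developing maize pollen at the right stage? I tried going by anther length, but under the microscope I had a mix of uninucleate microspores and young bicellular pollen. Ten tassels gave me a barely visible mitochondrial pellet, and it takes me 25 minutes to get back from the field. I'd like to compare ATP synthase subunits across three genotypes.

I'd stage by microscopy and try total pollen protein first. ATP synthase is abundant enough that you may not need a mitochondrial pellet, particularly for the alpha and beta subunits.

1. Cut tassels with the stalk and wrapping leaves attached, stand them in water in a cool box, and dissect in the lab. The 25 minutes should be fine. Collect all three genotypes at the same time of day, and stagger plantings for repeat harvests.
2. Squash anthers from several positions on each tassel in acetocarmine or DAPI, and pool only the sections that match. Use just the upper floret of each spikelet, because the lower one lags and may explain your mixture. Score about 100 grains per pool and aim for at least 80% at one stage.
3. Chop or gently blend anthers in cold buffer with about 0.3 to 0.4 M mannitol, filter through roughly 150 µm mesh, and pellet at about 200 g for 3 minutes. Wash, then freeze in liquid nitrogen for total protein.
4. Grind 20 to 50 mg, extract in SDS buffer with protease inhibitors, and try 10 to 30 µg per lane. For hydrophobic subunits such as ATP6 and ATP9, warm at 37 to 50°C instead of boiling, and use Tricine gels with 0.2 µm PVDF.
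5. Run at least three independent pools per genotype, with a dilution series, a total protein stain and porin as a measure of mitochondrial content.

If signals are weak or you need native complexes, prepare crude mitochondria from fresh pollen. Check breakage under the microscope, since unbroken grains are a common cause of tiny pellets. Clear at 1,500 g for 5 minutes, pellet at 15,000 g for 15 minutes, and skip the gradient. Even a barely visible pellet may supply several lanes at 5 µg each.

If one genotype is CMS-S, collect before its bicellular pollen collapses, or degradation will look like a genotype effect.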